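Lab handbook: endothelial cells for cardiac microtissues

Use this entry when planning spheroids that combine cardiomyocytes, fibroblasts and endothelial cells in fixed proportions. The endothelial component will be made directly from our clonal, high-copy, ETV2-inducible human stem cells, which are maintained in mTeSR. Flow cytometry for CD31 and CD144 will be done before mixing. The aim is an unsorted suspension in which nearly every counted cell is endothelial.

The choice that matters most is the induction medium. Rich media seem safest for the cells, but mTeSR and especially LaSR give less pure endothelium than plain DMEM/F12. The unwanted cells would enter the spheroids and upset their proportions.

1. Seed 100,000–300,000 cells/cm² on Matrigel and note the total. The layer should be almost confluent a day later, and you will need the starting count to calculate yield.
2. Replace the maintenance medium with DMEM/F12 plus 1 µg/mL doxycycline. Add nothing else, because even insulin by itself lowers the endothelial fraction.
3. For a clone's first run, also induce equally dense wells in mTeSR and in DMEM/F12 with insulin. These show whether the change helps that clone.
4. Induce for three days. Cell numbers normally decline, so do not try to rescue the wells with supplements.
5. Harvest, count and stain a sample. Multiply the CD31+CD144+ fraction by the live count and divide by the number seeded. This gives yield, which a percentage alone hides.
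6. Replate on collagen IV in hECSR, prepared by adding 2% B-27 and 20 ng/mL FGF2 to human endothelial serum-free medium. It gives more cells and slightly better purity than EGM2.
7. Schedule spheroid assembly around three doublings, since growth then slows. Stain again beforehand so that the mixing ratio is accurate.

Can you count on this working? Not without step 3. Agreement between laboratories is incomplete, and the advantage has not been established for pooled or low-copy lines, should you ever substitute one. Rich medium followed by sorting might also deliver more endothelial cells in total.

Make plain DMEM/F12 the standard for your clone when it beats mTeSR on purity and yields enough for the planned spheroids. When it does not, continue with mTeSR and sort any batch that is too mixed.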